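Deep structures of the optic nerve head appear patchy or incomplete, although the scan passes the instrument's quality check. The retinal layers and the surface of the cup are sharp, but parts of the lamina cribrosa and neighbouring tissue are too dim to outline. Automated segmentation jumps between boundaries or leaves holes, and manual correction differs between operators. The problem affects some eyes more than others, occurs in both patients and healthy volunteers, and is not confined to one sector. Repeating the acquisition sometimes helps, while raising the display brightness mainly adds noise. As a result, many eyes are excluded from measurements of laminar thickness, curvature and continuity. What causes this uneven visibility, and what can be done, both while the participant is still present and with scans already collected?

The likeliest cause is shadowing by blood vessels and thick overlying rim tissue, which varies with each eye's anatomy. The quality score mostly reflects the bright retina, and display brightness cannot restore missing signal. Next come poor focus or depth positioning, then polarisation fading from birefringent collagen in the sclera and lamina.

To separate these, overlay the dim patches on the fundus image. Shadows follow vessels or thick rim and form vertical columns in B-scans. General dimness that improves with repositioning suggests focus or sensitivity roll-off. Bands or patches unrelated to overlying structures suggest polarisation, especially if they move when you adjust the polarisation setting, where available.

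With the participant present, use enhanced depth imaging or swept source, focus on the lamina, and place it near the most sensitive end of the imaging window. Ask for a blink and average about 20 to 40 tracked frames. If shadows persist, dilate and rescan through two or three pupil positions, about 1 to 2 mm off centre, which shifts the shadows and may explain why repeats sometimes help. For polarisation fading, use polarisation-diverse detection if available, or combine scans at two settings. Judge each scan by laminar visibility before the person leaves.

For existing scans, export the raw linear intensities and apply adaptive attenuation compensation, for example with Reflectivity. Register and combine any same-visit repeats, favouring whichever has the better local signal. Check against the originals, since compensation cannot recover tissue below the noise floor or correct polarisation fading. Then have operators mark only visible boundaries under shared rules, leaving the rest as missing.

You can often keep an eye by deciding eligibility separately for each measurement. Anterior depth and curvature tolerate small gaps, provided you set a minimum coverage beforehand, such as 70%, and compare matching regions. Thickness needs a posterior boundary that often remains invisible, so make it secondary. Score shadowed areas as ungradable for continuity, and report coverage by group, because thinner rims can make glaucomatous laminae easier to see. Scleral birefringence can occasionally mimic disinsertion at the laminar edge, even across several B-scans, so unless an unshadowed gap there persists on polarisation-independent imaging, record it as a suspected defect with birefringence artefact not excluded.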